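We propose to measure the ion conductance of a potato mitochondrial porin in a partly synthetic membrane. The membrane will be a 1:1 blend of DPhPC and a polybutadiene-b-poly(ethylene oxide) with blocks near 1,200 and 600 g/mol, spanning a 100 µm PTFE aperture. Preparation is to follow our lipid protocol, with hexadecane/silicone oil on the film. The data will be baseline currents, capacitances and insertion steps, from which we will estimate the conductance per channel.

The pretreatment will be settled before any porin data are collected. Hybrids of DPhPC with the shorter 650/350 g/mol copolymer leak with hexadecane/silicone oil, although pure DPhPC seals. They seal with 4% v/v hexadecane in pentane alone. Whether our longer polymer behaves likewise is not established, so we will try both pretreatments, each on several clean films. A pass requires leak below about 0.1 nS and a capacitance excluding an oil plug. If both pass, either will serve. If only the mixture leaks, we will use 4% hexadecane throughout.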